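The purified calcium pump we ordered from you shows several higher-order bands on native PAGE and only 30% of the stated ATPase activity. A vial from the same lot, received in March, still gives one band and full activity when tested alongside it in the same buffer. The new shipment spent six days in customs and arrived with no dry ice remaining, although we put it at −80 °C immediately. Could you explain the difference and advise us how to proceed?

We're sorry that your order arrived in this condition. The most likely explanation is that the pump thawed in customs and aggregated while warm, which would account for both the higher-order bands and the lost activity. Refreezing may have added to the damage, although storing it at −80 °C was the sensible thing to do. Your comparison with the March vial effectively rules out your buffer, your assay and a fault in the lot as a whole.

The vial should be replaced, as this kind of aggregation is rarely reversible. Please send us your order and lot numbers, the gel image, the activity results and the tracking record so that we can take a replacement forward. Keep the affected vial frozen in the meantime. For the next shipment, we recommend a courier that replenishes dry ice, dispatch early in the week, and import paperwork checked beforehand with your receiving office.

Until then, please use the March material, avoiding repeated freezing and thawing. If you urgently need more for preliminary work, spin the new sample at 100,000 g for 30 minutes at 4 °C, or preferably isolate the main peak by size exclusion in its detergent-containing storage buffer. Then remeasure its concentration and calcium-dependent ATPase activity. Recovery may be low, and we would not rely on it for quantitative or structural experiments.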